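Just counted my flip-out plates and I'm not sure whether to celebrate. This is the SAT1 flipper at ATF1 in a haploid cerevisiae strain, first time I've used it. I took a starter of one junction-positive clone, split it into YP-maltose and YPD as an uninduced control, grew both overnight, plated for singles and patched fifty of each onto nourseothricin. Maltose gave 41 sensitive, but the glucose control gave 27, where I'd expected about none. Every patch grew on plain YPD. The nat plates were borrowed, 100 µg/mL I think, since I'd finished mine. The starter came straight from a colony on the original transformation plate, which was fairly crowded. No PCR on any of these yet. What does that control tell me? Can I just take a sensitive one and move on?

Don't take one on sensitivity alone, though you may well have what you want. The control tells you that many cells became sensitive without maltose, or were never resistant.

My best bet is leaky FLP expression, since the Candida MAL2 promoter can't be relied on to stay off in cerevisiae. Those early flip-outs would be perfectly usable. The other serious possibility is that your colony carried untransformed cells from the crowded plate. A mixture would still be junction-positive, and its wild-type cells would look just like flip-outs. Overly strong nat plates are less likely, given that 32 patches grew, but you can repatch on your own batch at 10 µg/mL with resistant and parental controls.

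PCR will settle it. Test about eight sensitive colonies from maltose and four from glucose with primers outside both homology arms, alongside the parent and original clone. A flip-out gives the short product predicted for a single FRT scar, whereas carryover gives the parental band. If the sizes are similar, sequence them. Treat a blank lane as unresolved, because the intact cassette may be too long to amplify.

Restreak two correct clones, confirm that SAT1 and the deleted ATF1 region are absent, sequence the scar and freeze them. If all are wild type, streak the original transformant for singles on nat, verify both junctions and repeat the flip. Inoculate the maltose straight from that plate, since cerevisiae carrying this cassette can grow poorly in nat broth.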